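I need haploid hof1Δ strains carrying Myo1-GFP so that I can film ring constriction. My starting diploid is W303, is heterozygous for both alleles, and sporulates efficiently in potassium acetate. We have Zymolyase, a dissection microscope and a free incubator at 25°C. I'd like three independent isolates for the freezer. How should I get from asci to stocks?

A shortage of tetrads is the usual fear with a cytokinesis mutation, but your diploid sporulates well.

What concerns me more is that you have specified a temperature for a delicate strain without specifying its food. The temperature a mutant can bear may shift with the medium, and the richest recipe isn't always the kindest. If you filled that gap with the customary YPD, you would collect the HOF1 sisters and lose every spore you wanted, and might then blame the GFP tag.

W303 hof1Δ spores are inviable on YPD at 25°C, yet most form colonies on synthetic glucose medium. Nobody knows why. Pour plates containing, per litre, 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, tryptophan, leucine, histidine and uracil. Digest as usual, dissect straight onto these, and start with four to seven days at 25°C. Choose fluorescent mutants of the typical small size, since unusually vigorous ones may carry suppressors, and freeze them promptly. Established mutants also suffer in YPD, so use synthetic medium at 25°C for the patches, the freezer cultures and the cultures you film.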